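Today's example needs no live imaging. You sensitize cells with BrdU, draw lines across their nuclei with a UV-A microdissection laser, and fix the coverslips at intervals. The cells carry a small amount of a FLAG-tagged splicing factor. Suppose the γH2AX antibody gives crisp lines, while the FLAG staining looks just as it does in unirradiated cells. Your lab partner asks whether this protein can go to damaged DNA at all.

Ask what the protein was doing when the laser fired. If nearly every copy was working on pre-mRNA, hardly any could move, however attractive the lesions were. A line requires both somewhere to bind and someone free to go.

So prepare four sets of coverslips. Give one vehicle, another 50 μM DRB, and a third 100 nM spliceostatin A, each for an hour. In the fourth, express two to four times as much factor. Include fixation immediately after damage, since recruitment can be brief, and compare FLAG intensity inside the γH2AX line with the rest of the nucleus.

You might expect DRB to make things worse, since stopping transcription removes nascent RNA. But it can also release your protein, as can stopping splicing with spliceostatin A. If both drugs and extra expression bring out lines, availability is a plausible limit.

This idea comes from SNRPA1 in U2OS cells, so check it with a fluorescent version of your factor, whose photobleaching recovery should quicken after treatment. And remember that an induced line does not establish what the endogenous protein ordinarily does.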